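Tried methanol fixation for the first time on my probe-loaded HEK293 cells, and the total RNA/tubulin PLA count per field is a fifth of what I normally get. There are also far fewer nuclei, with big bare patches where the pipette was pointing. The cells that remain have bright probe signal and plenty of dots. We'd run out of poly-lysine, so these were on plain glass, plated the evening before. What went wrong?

Your cells washed off. HEK293 cells grip plain glass poorly, especially after only one night, and bare patches where the pipette pointed are the giveaway. The bright probe signal and plentiful dots in the survivors suggest that the methanol and PLA worked.

To confirm, divide dots by nuclei in your existing images and compare with your usual count per cell. If those are similar, cell loss explains the drop. I'd still repeat it for quantification, since the survivors may be a biased sample.

Next time, coat with 0.1 mg/mL poly-lysine for 30 to 60 minutes, rinse three times with sterile water and let it dry. If it hasn't arrived, borrow fibronectin (about 10 µg/mL) or collagen I (about 50 µg/mL). Give the cells 36 to 48 hours to attach, aiming for 60 to 70% confluence, as crowded HEK293 cells peel off in sheets.

Add every solution slowly down the well wall and remove it by hand rather than by vacuum. For fixation, lower the coverslip gently into methanol at −20°C for 5 to 10 minutes, then rehydrate in PBS without letting it dry. Look at the cells after probe loading, fixation and the first washes to catch any step that loses them. If they still lift on coated glass, return to your usual fixative.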